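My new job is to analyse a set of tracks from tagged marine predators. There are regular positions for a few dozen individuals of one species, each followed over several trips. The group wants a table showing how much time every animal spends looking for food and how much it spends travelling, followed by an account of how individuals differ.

The standard choice is a pooled hidden Markov model with search and transit states, but it has nowhere to put loose, wide searching. Some of that gets called transit. One animal may lose almost none of its search time and another a large share, so I could report different budgets where only search scale differs. No single multiplier would repair that.

I therefore need a second pooled fit with focused search, broad search and transit. For both fits, I'll fix inactive and unreliable intervals as known states, use gamma step lengths and wrapped Cauchy angles centred on zero, and try about 25 starting sets.

Then I'll lay the decoded maps side by side. Does the added state take over the winding stretches and leave transit quick and straight? Do animals pass through it around focused search? If it shows no coherent pattern, I'll keep two states, even if BIC prefers three.

My table will give focused, broad and total search, showing which individual differences persist across models. Without independent feeding records, I can only call this putative foraging.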